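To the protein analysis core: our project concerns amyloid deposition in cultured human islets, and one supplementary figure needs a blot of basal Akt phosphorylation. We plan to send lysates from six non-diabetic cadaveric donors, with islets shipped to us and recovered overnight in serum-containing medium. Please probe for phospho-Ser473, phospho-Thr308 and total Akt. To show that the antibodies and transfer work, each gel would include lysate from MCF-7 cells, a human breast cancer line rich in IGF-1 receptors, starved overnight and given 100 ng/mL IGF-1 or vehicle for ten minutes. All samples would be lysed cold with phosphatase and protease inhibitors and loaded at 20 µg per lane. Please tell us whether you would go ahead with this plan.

What gets written down is a phospho-Akt band divided by a total Akt band for each donor. For that ratio to reflect the islets, the phosphate has to survive harvest, the protein has to transfer, and the antibodies have to report it within a readable range. I want to see whether any of those steps could shift the ratio unnoticed.

Loss during lysis is the easiest to imagine, but cold buffer with phosphatase and protease inhibitors deals with that. Failed transfer or a dead antibody would give an empty lane that resembles low phosphorylation, and the stimulated MCF-7 lysate would expose either fault.

Could that control itself fail? I know, as a fact about the line, that MCF-7 carries an activating PIK3CA mutation, so the vehicle lane may not be blank. But these cells still respond well to IGF-1 after starvation, and ten minutes at this dose should raise both sites. They are also human, so there is no species mismatch with the islets.

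The control may be much brighter than the islet bands, particularly at Thr308, which is often faint without stimulation. That would matter if it were a quantitative calibrator. It only has to show that detection works, and it can do that even when saturated at an exposure that suits the islets. Twenty micrograms is a reasonable load, and total Akt will show whether a faint lane simply lacks protein.

Further upstream, serum and the islets' own insulin can both sustain Akt phosphorylation, while donor history and shipping add variation. Would that make the number something other than what they want? They are describing cultured islets at baseline, with no claim about insulin responsiveness or an effect of amyloid. The recovery medium is part of that baseline, and starving the islets would measure a different state. Six donors will give a fair impression of the spread for a supplementary figure.

None of these possibilities undermines the stated purpose, and I am fairly confident the blot will be interpretable. I would tell them to go ahead as planned.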